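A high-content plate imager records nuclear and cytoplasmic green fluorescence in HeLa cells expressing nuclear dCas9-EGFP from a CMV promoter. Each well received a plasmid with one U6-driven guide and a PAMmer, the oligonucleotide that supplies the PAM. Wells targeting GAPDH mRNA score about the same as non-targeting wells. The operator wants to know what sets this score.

Start with what carries fluorescence out of the nucleus. Only guide-loaded dCas9 can recognize the mRNA and leave with it. If a cell holds D molecules of dCas9 and G of guide, the loaded fraction cannot exceed G/D.

Let f be that fraction, b the share of loaded protein exported on mRNA, and l the fraction that leaks out anyway. For small leakage, the cytoplasmic fraction is roughly fb + l, against l in controls. When G is far below D, fb is tiny. An abundant transcript cannot compensate, because b cannot exceed one.

So raise G by putting three to six complete cassettes on one plasmid, each with its own U6 promoter, the same spacer, a scaffold and a terminator. Then lower D with Tet-On expression, titrating doxycycline until nuclei are visible and the cytoplasm is dark without guide. Keep the PAMmer.

Guide shortage is inferred from localization, notably unloaded dCas9 collecting in nucleoli, so test the prediction. Across one, three and six cassettes, nucleoli should fade and the background-subtracted cytoplasmic-to-nuclear ratio should climb above copy-matched non-targeting controls.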